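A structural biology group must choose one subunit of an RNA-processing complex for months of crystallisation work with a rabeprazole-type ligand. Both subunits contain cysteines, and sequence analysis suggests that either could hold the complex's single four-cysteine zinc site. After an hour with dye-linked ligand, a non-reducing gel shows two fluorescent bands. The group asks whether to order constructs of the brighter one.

Start from what makes a band:

Signal ∝ label captured + label received − label passed on − label released.

Only the first term identifies the right construct. The others arise because the adduct is a disulfide, which exchanges at a rate of roughly k × [free thiol] × [adduct]. Brightness therefore reflects capture only when k × [free thiol] × time is small. Blocking at the end leaves all earlier exchange in place.

It follows that both thiol availability and time must shrink. N-ethylmaleimide (NEM) removes free thiols yet largely spares zinc ligands, which still capture probe. Because modified sites shed zinc and expose new thiols, NEM must also remain throughout.

Thus, incubate 10 µL of 0.2 mg/mL complex with 10 µL of fresh 40 mM NEM for 10 minutes at room temperature and pH 7.5, excluding reductants and chelators. Add 10 µL of 3 µM probe for 2.5 minutes, then non-reducing sample buffer.

Zinc protection is imperfect and the supporting evidence is narrow. Find the lowest selective dose among 0, 1, 10 and 50 mM NEM, and order constructs of the subunit that stays labelled.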